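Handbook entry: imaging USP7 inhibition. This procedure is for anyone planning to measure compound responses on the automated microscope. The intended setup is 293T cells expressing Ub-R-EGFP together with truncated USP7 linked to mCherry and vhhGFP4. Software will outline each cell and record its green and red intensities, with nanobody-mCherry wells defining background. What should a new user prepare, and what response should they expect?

1. Prepare a matched catalytically dead fusion. Tightly tethered dead USP7 can preserve nearly as much GFP as active enzyme, a background that nanobody-only wells can underestimate.
2. Use vhhGFP4 R35Q throughout. The original can make potent inhibitors look ineffective, whereas R35Q restores their effect. Stabilizing activity can fall by about half.
3. If substituting another binder, test its dead fusion before weakening it, because it may be fine.
4. Compare equally red cells to control for expression. Proceed when both dead-fusion and reference-inhibitor wells are dim.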